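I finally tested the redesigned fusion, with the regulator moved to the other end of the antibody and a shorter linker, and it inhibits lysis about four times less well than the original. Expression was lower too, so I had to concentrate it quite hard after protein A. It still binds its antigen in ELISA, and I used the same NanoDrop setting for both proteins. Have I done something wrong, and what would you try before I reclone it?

Probably not. My first suspect is aggregation, given the lower expression, acid elution and hard concentration. Aggregates count toward A280 and can still bind well in ELISA, which says nothing about the regulator.

Run both proteins on analytical size exclusion, and on reducing and nonreducing SDS-PAGE to catch clipping, since protein A also recovers antibody that has lost its regulator. If you find aggregates or fragments, isolate intact monomer and retest it without concentrating much. Next time, neutralize the eluate immediately and concentrate gently.

The shared NanoDrop setting is fine for comparing them, because moving a domain barely changes the extinction coefficient. Do spin the sample and check for absorbance around 320 to 340 nm, as scattering inflates the reading.

If clean monomer is still fourfold weaker, the design is the likely cause. The short linker or new position may obstruct the regulator. Titrate both proteins side by side on cells with and without the antigen. Weakness on both suggests an obstructed or misfolded regulator, while weakness only on antigen-bearing cells suggests poor reach or reduced affinity, which a full ELISA titration can help separate.

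If your regulator is CR1(1-10), it tends to work best on both heavy-chain C-termini. The two copies probably bind neighboring C3b molecules together, so a design that prevents this could lose severalfold in the alternative pathway with little change in the classical. Testing both pathways would help you spot that.

If you do reclone, restore the longer linker in the new orientation first, so you learn which change mattered.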